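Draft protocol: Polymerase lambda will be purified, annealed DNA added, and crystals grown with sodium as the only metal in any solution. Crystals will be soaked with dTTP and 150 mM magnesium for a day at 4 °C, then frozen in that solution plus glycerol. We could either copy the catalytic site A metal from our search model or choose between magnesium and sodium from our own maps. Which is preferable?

Comments: Assigning an ion after a soak raises the question of what was there beforehand, since an earlier occupant may outlast the transfer. In calcium-grown lambda crystals, site A can remain mostly calcium even after nucleotide site B has exchanged and product has formed. That requires exposure to calcium, however, and these crystals meet only sodium and magnesium. The ordinary choice between those two is sound, and your own maps are the better guide to it.

1. Confirm that there is density at A, since the site can be empty.
2. Refine with loose distance restraints, because both ions have 10 electrons and geometry must separate them.
3. Assign magnesium for octahedral oxygen distances near 2.1 Å, or sodium for about 2.3-2.5 Å.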